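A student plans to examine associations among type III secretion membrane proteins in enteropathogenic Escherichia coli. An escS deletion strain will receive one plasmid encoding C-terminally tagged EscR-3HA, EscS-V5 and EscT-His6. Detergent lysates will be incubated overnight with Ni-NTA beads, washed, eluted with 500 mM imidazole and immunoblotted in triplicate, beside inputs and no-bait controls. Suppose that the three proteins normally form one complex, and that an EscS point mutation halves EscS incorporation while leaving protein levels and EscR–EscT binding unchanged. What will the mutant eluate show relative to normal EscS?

A misleading result would be a mutant eluate that looks normal despite matched inputs and clean no-bait lanes. Working backwards, the step those controls cannot see is solubilisation. EscS could accompany EscT-His6 within a membrane fragment or aggregate without belonging to the complex, and this signal would still depend on the bait. To hide a twofold difference, though, such carryover would have to rival or exceed the specific signal. Even an equal background would only move the mutant from 50% to 75% of normal. With adequate detergent and proper clarification, that much is unlikely.

The deletion strain also retains chromosomal, untagged EscR and EscT, which the blots cannot see. Untagged EscT could draw some EscS-V5 into complexes that are never captured, while untagged EscR could dilute the HA signal. Both are equally present in the two strains, however, so they should alter yield much more than the comparison. There is no native EscS to compete with the mutant.

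Finally, weakened complexes could shed mutant EscS during the overnight incubation, exaggerating the defect. This would require appreciably faster dissociation in detergent, which reduced incorporation alone does not imply. A shorter binding step would check it if the mutant band nearly vanished.

The mutant eluate should show an EscS-V5 band at roughly half the normal intensity, with EscT-His6 and EscR-3HA essentially unchanged. Within the linear detection range, the V5-to-His ratio will be about halved and the HA-to-His ratio preserved. Inputs should match, and no-bait eluates should be nearly blank.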